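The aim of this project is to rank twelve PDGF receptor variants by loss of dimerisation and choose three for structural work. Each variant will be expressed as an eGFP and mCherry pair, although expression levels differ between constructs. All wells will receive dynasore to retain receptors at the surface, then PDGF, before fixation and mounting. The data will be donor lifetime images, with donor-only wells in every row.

Ranking directly against treated donor-only wells is tempting, but could simply rank expression. Dynasore fluorescence can persist into the mountant and shorten lifetimes most in dim variants, imitating strong FRET despite matched references.

Because evidence for this is sparse, we will first process untransfected and expressing cells with drug or vehicle. For each variant, f will be drug-dependent untransfected counts divided by total expressing-cell counts. With 0.7 ns contamination and a 2.0 ns donor, spurious efficiency is approximately 0.65f. Unless that is well below expected differences between variants, we will substitute dominant-negative dynamin. Shortened lifetimes will count towards rankings only if acceptor anisotropy also falls.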